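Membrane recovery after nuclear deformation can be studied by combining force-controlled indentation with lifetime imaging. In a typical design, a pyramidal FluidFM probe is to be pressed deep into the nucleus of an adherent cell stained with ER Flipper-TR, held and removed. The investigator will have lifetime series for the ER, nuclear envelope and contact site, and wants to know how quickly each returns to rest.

The conventional analysis treats retraction as the onset of recovery, but in HeLa cells lifetime rises further in all three regions once a pyramid is removed. Other cell types need checking. For each cell and region, subtract the last lifetime under load from the first after removal, and compare the difference with the hold's noise and trend. A level or falling signal warrants no probe change. If there is a clear increase, study recovery with sharpened cylinders, which avoid it at the cost of greater nuclear deformation and puncture at lower force.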